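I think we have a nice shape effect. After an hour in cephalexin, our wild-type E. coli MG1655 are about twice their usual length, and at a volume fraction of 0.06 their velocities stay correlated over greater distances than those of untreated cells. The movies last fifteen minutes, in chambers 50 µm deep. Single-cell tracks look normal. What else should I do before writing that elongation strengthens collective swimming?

Rule out adhesion. Cephalexin can greatly boost aggregation by Antigen 43, and cells moving as a clump could inflate your correlations despite normal solitary tracks. Examine both suspensions at 0.06 after fifteen minutes. If you find clumps that depend on flu, the adhesin's gene, redo both lengths in Δflu. First verify that it swirls and chemotaxes like its parent when untreated, and swims properly without clumping when elongated. Then compare at equal volume fraction. Your conclusion could reverse, since dispersed longer cells may swirl equally or less, though evidence across strains is thin.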